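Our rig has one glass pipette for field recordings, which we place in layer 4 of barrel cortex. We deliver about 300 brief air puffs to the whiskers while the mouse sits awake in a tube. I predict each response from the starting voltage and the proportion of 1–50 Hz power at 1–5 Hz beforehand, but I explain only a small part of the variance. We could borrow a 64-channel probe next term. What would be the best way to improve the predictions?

Start with the recordings you have. One well-placed layer 4 site generally predicts as well as many, and current source density inputs can make things worse. The more promising change is your frequency band. The 1–5 Hz choice describes anesthetized cortex, and it omits much of the range over which waking states differ.

Lock away 30% of each recording's puffs. For the rest, take the spectrum of the two seconds before each puff and recompute your proportion for a grid of numerator bands, leaving the denominator alone. You might start them at 1, 2 and 4 Hz and end them at every value from 5 to 45 Hz. Do not be surprised by a winner as wide as 1–30 Hz. Refit your model with starting voltage and each candidate, and let five-fold cross-validation choose.

Finally, evaluate the old and new bands on the locked trials. Variance explained may rise by something like half its present value, although that expectation comes from direct whisker deflection. For your puffs, verify that the improvement exceeds two resampling standard errors and that shuffled data give no prediction.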